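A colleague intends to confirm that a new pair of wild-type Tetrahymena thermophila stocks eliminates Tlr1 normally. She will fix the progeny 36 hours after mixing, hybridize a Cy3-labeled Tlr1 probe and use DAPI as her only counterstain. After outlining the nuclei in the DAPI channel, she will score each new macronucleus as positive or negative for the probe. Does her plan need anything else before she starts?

The plan is sound. DAPI gives a misleading impression in this organism at 14–16 hours after mixing, when the Pdd1p-positive heterochromatin bodies of new macronuclei stain faintly although DNA is inside them. Someone judging the contents of those bodies would need an anti-DNA antibody.

Her cells will be fixed at 36 hours. By then, wild-type cells have completed elimination and the bodies have disappeared, so there are none to misread. DAPI only has to show where the nuclei are, which it does well, and the evidence about Tlr1 comes from the probe. An extra antibody would add work without changing her calls.

She should outline each new macronucleus, keep the exposure settings constant and score the Cy3 signal against background. Micronuclei retain Tlr1, so they provide the usual internal check that hybridization worked. A cell with a labeled micronucleus and unlabeled new macronuclei can be scored as having eliminated the element. She should go ahead with DAPI as the sole counterstain.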